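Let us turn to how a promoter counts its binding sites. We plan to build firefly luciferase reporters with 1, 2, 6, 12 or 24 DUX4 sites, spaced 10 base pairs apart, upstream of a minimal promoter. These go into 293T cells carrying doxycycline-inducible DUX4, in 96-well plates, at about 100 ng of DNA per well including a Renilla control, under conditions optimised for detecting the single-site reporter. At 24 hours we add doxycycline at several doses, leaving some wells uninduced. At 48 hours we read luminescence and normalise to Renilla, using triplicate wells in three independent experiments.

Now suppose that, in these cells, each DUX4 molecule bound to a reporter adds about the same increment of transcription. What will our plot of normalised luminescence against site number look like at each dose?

My first thought is a straight line whose slope rises with doxycycline. But equal increments per bound molecule give a line only if each site is equally occupied across constructs. At equal DNA mass, the 24-site reporter brings nearly 24 times as many sites, so I need to ask whether free DUX4 stays constant.

I estimate that 100 ng of a 5 kb plasmid is about 20 billion copies, or several hundred thousand per cell. If roughly a thousand to ten thousand reach each transfected nucleus, the largest array supplies 24,000 to 240,000 sites. That can rival or exceed a plausible transcription factor pool, especially at low induction. Genomic sites will buffer free DUX4 somewhat, but the plasmid offers a comparable load of accessible, optimal sites. Conditions chosen to make one site detectable also favour plentiful reporter. Once most available DUX4 is bound, extra sites merely redistribute it, and total transcription stops rising.

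Would Renilla cancel this? It corrects for delivery, but it doesn't depend on those binding sites, so it cannot correct for falling occupancy. DUX4 toxicity may depress Renilla and distort comparisons between doses, though that should be largely shared among constructs at one dose.

I therefore expect curves that rise over the first few sites and then bend towards a plateau, with 12 and 24 sites giving much less than proportional gains. Low doses should flatten earlier and lower, while higher doses should rise further before bending. Uninduced wells should stay near baseline, apart from leaky expression. I can't locate the bend without knowing DUX4 abundance, and I wouldn't read it as a limit on the promoter's ability to count. I would repeat with tenfold and hundredfold less reporter, keeping total DNA constant with carrier. If DUX4 supply is the limit, the curves should straighten.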